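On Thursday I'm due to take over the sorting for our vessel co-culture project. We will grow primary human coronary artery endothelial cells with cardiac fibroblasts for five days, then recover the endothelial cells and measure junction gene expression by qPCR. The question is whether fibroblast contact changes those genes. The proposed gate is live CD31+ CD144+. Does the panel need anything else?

Extra markers would matter if I wanted endocardium from an iPSC valve differentiation, whose CD31+ CD144+ pool splits by LEPR and CLDN5. Here, all the endothelium comes from coronary artery, so there is no endocardium to pick out. I only need to remove fibroblasts, and CD31 with CD144 does that.

I'll dissociate gently, exclude dead cells and doublets, and collect the double-positive cells for RNA. Endothelial monocultures will go through identical handling for comparison. I'm keeping the panel as proposed.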